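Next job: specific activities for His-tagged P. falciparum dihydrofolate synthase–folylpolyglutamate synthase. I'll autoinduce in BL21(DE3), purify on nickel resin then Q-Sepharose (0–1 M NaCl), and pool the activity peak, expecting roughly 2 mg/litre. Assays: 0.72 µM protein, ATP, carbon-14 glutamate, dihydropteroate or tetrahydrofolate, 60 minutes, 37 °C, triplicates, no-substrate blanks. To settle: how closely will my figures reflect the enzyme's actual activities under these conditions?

My first thought is that E. coli has its own enzyme, FolC, which performs both reactions and would escape a no-substrate blank. I would guess that a litre of culture contains a few tenths of a milligram, against 2 mg of recovered parasite protein. But FolC is untagged and is not a usual nickel-binding contaminant. If roughly 1% survived nickel and a tenth of that followed the Q-Sepharose pool, it would make up around 0.01–0.02% of the protein. It would need to be several hundred times faster than the parasite enzyme to add even 10%. That seems unlikely, provided the activity peak follows the tagged band.

Next I compare enzyme with substrate. At roughly 60 kDa, 0.72 µM is about 43 µg/ml, and an hour at one turnover per minute would make 43 µM product. At 0.1 per minute it would make only about 4 µM. With, say, 100 µM pteridine substrate, the slower case is comfortably an initial rate, while the faster one could begin to flatten. Millimolar ATP would last in either case. These ligases are generally slow, and neither the turnover nor the substrate concentration is given, so I have no grounds to assume exhaustion. The counts themselves will show the fraction consumed.

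I also consider oxidation of tetrahydrofolate during an hour at 37 °C. It could be substantial in unprotected buffer, but fresh substrate, the usual thiol and dim light should keep it modest.

I would expect the figures to be a fair measure of the parasite enzyme's two activities under these conditions, with negligible host contribution. I would go ahead, confirm that conversion stays below roughly 10–20% and that a 30-minute point gives half the product, and report glutamate incorporated per minute per milligram of pooled protein, with the substrate concentrations stated.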